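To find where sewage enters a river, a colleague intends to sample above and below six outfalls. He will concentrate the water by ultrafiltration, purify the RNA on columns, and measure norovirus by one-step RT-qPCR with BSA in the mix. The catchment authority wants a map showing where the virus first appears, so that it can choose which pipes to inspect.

A missed weak positive could send inspectors to the wrong pipe, and BSA alone does little for the signal. T4 gene 32 protein makes norovirus appear several cycles sooner in at least one purified source water concentrate. Because that benefit is inconsistent across labs, he should first compare triplicates of an RNA-spiked river extract with and without 25 ng/µL of it. If detection returns or Ct falls beyond replicate noise, he should map the river with the protein in every sample and standard. Otherwise, he should omit it and dilute or repurify extracts whose spikes lag clean water.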